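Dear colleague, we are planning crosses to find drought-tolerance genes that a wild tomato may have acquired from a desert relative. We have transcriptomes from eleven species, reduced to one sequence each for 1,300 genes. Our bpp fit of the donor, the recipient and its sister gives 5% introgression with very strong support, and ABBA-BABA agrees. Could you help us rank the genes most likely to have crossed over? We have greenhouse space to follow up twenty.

Before ranking genes, find out whether that 5% survives other analyses. A ranking will always produce a top twenty, even without introgression. For single sequences and a signal this small, the verdict can depend on the species included and the other exchanges modelled, even when ABBA-BABA agrees.

1. Start all eleven species now, on a fixed tree, with genes divided randomly into halves. Allow days per run.
2. Find the major exchanges elsewhere, including ancestral and sister pairs, and fit both directions using `thetamodel = linked-msci`.
3. Run other triplets, plus sets of about five containing those lineages.
4. Fit the intermediate and complete sets with and without those exchanges.
5. Tabulate φ, its interval and B ≈ Prior(φ<0.01)/Posterior(φ<0.01) under a uniform prior, checking 0.001 too.

If B stays above 100 throughout, rank genes under the model with all species and the major exchanges. If verdicts disagree, the event is unresolved, since neither model size is known to be right. I would then fund phased sequencing of more recipient plants before crosses, though its benefit remains untested.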